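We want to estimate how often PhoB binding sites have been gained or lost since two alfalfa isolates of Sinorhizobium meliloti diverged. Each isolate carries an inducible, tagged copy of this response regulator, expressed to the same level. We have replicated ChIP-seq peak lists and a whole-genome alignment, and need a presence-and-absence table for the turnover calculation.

Turnover estimates depend on peaks, and peaks depend partly on phosphorylated protein, roughly abundance × phosphorylated fraction. That fraction can differ about fivefold between strains, so equal abundance can produce false losses in either isolate.

Therefore, run both at low and fourfold higher induction, measuring shifted/(shifted + unshifted) signal on Phos-tag gels. Score sites as shared if each isolate passes identical thresholds at either dose. Compare enrichment site by site, separating promoters from other locations, instead of counting peaks. Evidence is limited and mixed, so check apparent losses against ChIP-seq of the more phosphorylated isolate lacking its kinase.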